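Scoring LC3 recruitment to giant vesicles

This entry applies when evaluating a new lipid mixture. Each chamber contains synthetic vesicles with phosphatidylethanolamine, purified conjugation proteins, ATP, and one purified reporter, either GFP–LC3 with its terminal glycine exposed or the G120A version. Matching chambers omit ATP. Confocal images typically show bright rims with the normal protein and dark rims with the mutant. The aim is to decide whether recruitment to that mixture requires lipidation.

1. Check what else in the sample could supply lipidated LC3. In wild-type cells, the endogenous pool may hide G120A recruitment, which is why unfamiliar responses there need testing in ATG5 knockouts. These chambers contain only the one LC3 species added, so compare the reporters directly.
2. Use equal reporter concentrations, one vesicle batch, and fixed microscope settings, because differences in any of these alter rim brightness.
3. Select vesicles without looking at the GFP channel, so that dark ones are counted fairly.
4. Measure rim intensity and subtract the nearby solution signal, which accounts for free protein.
5. Subtract each reporter's value without ATP from its value with ATP, since conjugation needs ATP. Inspect the uncorrected rims too, because binding without conjugation would appear in both chambers.
6. Repeat with independent vesicle preparations, as composition can vary between batches.
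7. If rims appear only with normal LC3 and ATP, record that recruitment requires lipidation under these conditions. The mutant had no lipidated competitor, so its failure to bind can be taken at face value.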